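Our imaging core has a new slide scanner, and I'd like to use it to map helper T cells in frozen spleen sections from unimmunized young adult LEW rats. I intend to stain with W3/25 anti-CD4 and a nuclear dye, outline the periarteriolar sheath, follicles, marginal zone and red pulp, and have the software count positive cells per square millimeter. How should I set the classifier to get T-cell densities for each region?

Make the classifier require CD3 or TCR as well as CD4. In LEW spleen, W3/25 also stains marginal zone B cells and red pulp monocytes and macrophages, so your present plan would inflate T-cell densities in both regions. Follicular B cells stay unstained, which can make the stain look reassuringly specific. Raising the threshold won't solve this, because many marginal zone B cells are as bright as T cells.

Add the T-cell antibody in a second color, segment individual cells, and divide the number of double-positive cells by each region's area.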